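To discover which gut bacteria our antibodies target, microbiologists sequence coated and uncoated cells separately and compare them. The resulting index can also depend on how unequally the two fractions were sequenced, possibly because error filtering strips more rare variants from the shallower one. A sequencing imbalance can then pass for an immune difference.

Biochemists meet something similar when asking how often proteasomes splice the fragments that they cut. Short substrates give a larger spliced share, probably because pieces carrying an original end are plentiful and readily joined. The mechanisms are unrelated, but each index responds to something that its name leaves out.

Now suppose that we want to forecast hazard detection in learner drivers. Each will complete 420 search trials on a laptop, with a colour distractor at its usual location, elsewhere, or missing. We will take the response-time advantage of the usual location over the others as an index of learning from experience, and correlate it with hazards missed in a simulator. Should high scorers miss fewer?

Ask what else could enlarge this index. Any extra ingredient brings its own associations along, as sequencing imbalance and substrate length do. Here the ingredient is how badly a distractor delays the driver to begin with, since a long delay leaves room for a large advantage. If that delay correlates .30 with missed hazards, it alone could give our index a correlation near .15. High scorers would miss more, and we might announce that learning makes drivers unsafe.

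We can order a longer peptide, but drivers arrive with their distractibility, so we must measure it. The suppression index partly reflects capture, which is rare-location minus distractor-absent time. Fit all three trial types and the hazard score in a hierarchical model, and examine the correlation with capture held constant. Experience with this task adds a warning that neither analogy supplies: a few extreme individuals can make it look dependable. Re-estimate split-half reliability and both correlations without bivariate outliers before calling it a test of learning.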